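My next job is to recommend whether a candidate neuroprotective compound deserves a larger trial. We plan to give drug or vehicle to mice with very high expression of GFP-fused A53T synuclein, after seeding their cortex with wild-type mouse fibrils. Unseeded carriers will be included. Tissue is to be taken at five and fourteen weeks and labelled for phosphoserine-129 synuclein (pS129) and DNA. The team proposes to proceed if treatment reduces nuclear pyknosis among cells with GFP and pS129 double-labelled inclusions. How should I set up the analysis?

The verdict depends on who gets into the denominator. In mice like ours, the occasional GFP inclusion can lack pS129, and its cell is often pyknotic. If the arms differed in how many such cells they had, the proposed rule could make a labelling difference look like protection.

So I'll derive GFP thresholds from the unseeded carriers and select bright, compact objects with treatment and pS129 both masked. Then I'll add pS129 status and nuclear shape, and work out each animal's pyknotic fraction with and without the double-label rule. The rule subtracts q(a − b): the proportion of negatives, multiplied by their excess pyknosis rate over positives. I want that quantity for both arms.

Can I simply count everything green? Not yet. The negatives could be aggregates that lost or never acquired the phosphate, remains eaten by another cell, or non-fibrillar GFP packed together as a cell shrinks, and I have no grounds to prefer one account. Under either of the last two, I would be overcounting. I'll apply an amyloid dye separable from GFP and the DNA stain, and check whether microglia or other engulfing cells contain the objects. If they bind dye, are unengulfed and increase the estimate, defining inclusions by GFP shape with pS129 as an attribute is the first option I'll try.

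Then there is the question of whose death I'm measuring. Around half of inclusions are neuronal at five weeks, but some 90% are astrocytic by fourteen. An inclusion-bearing neuron has a median survival of about a week, compared with over 80 days for non-neuronal cells. Late sections could look healthy in both arms with many neurons already gone. I need NeuN, GFAP and Iba1.

I'll tabulate both estimates by arm, host and week, keeping unconfirmed negatives separate. My recommendation will rest on the neuronal results, and I'll withhold it if the benefit appears only under the double-label rule.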